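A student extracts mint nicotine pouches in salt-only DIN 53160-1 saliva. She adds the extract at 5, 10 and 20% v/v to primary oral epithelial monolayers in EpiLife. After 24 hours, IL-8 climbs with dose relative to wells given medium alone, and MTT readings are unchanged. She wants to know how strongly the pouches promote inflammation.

**1. Can she attribute the climb to the pouches?**

She cannot yet, because the saliva dose climbed too. Across this range, protein-free saliva alone can progressively lift IL-8 to as much as roughly 15 times baseline without reducing viability. That magnitude rests on little evidence, so she must measure it in her cells.

**2. How should she choose her exposure conditions?**

She should set a tolerance from control variability, then test product-free saliva at 1, 2.5, 5, 10 and 20%. The working level is the highest whose blank-to-medium ratio meets that tolerance for every endpoint. If all fail, she can extract in medium or move to three-dimensional tissue, where IL-8 does not consistently rise. Any new recipe or model needs fresh blanks, since each cytokine may respond differently.

**3. How does she then measure the pouch effect?**

She tops up every dose with blank saliva to the working level and divides extract IL-8 by matched-blank IL-8. She reports both ratios with absolute concentrations, verifies that a known stimulus still works in that vehicle, and repeats with other donors.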